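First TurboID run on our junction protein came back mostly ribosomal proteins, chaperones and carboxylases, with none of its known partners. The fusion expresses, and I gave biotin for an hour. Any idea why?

That list is typical TurboID background, and my best bet is that an hour of labeling buried your specific signal. Carboxylases are naturally biotinylated and always appear. Try 10 minutes with 50 µM biotin, wash the beads with SDS, high salt and urea, and rank hits by enrichment over a similarly expressed cytosolic TurboID, in triplicate.

The other main possibility is a mislocalized fusion, so before more mass spectrometry, stain confluent cells for the tag, biotin and a junction marker. A junctional tag with diffuse biotin suggests overlabeling. A diffuse or aggregated tag calls for lower expression or tagging the other end.

If both are junctional, your partners may be lost in the insoluble pellet. Lyse in 1% SDS, sonicate, dilute before capture, and blot the eluate for one known partner.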